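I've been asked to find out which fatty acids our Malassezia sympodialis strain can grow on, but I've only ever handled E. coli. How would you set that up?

I'd test fatty acids individually in defined liquid medium over two passages, because Malassezia stores enough lipid to give false positives in the first.

Grow the strain in modified Dixon medium at 32°C for about three days, as it won't grow on LB. Wash twice in PBS and inoculate at an OD600 of 0.1 into yeast nitrogen base with ammonium sulfate, 2% glucose, 1% Tergitol NP-40 (not Nonidet P-40) and 50 mM MES, pH 6.

Tergitol carries the fatty acids. Brij-58, common in Saccharomyces recipes, can give false negatives with M. furfur and M. pachydermatis. M. sympodialis may differ, so first compare both carriers with and without 1 mM palmitic acid.

Then screen myristic, palmitic, stearic, oleic and linoleic acids, plus a palmitic and oleic mixture. Try 0.25, 1 and 4 mM, since too little starves cells and too much can inhibit them. Disperse the solid acids in the carrier at about 75°C and watch for crystals on cooling. Run triplicates with a carrier-only control, cell-free blanks, and Dixon and 0.5% Tween 40 as positive controls.

Shake at 32°C and read daily for a week, resuspending well because the cells clump. Then transfer into the same fresh medium and confirm positives by plating on Dixon. Growth on lipid-free Sabouraud agar suggests contamination.

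If nothing works singly, repeat with a little Tween 40, just enough for weak growth, and look for improvement. For a rough answer only, put Tweens 20, 40, 60 and 80 into wells in seeded Sabouraud agar and compare growth zones.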